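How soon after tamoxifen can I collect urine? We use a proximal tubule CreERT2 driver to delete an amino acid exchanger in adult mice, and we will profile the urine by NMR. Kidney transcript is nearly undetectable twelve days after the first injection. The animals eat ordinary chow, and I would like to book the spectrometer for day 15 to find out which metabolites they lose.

Book for about week five, with a booster around week four. Tubular cells are long-lived, so a stable transporter can outlast its transcript by weeks. On day 15, cortex could retain most of it.

Immunoblot cortical membranes separately from medulla, aiming for normalized knockout signal around a tenth of control. This timing rests on one transporter and doxycycline induction, so pilot it with tamoxifen.

Also give half of each genotype a 40% casein diet for the final week, against isocaloric 18% casein. On ordinary chow, spare transport capacity can hide the defect.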